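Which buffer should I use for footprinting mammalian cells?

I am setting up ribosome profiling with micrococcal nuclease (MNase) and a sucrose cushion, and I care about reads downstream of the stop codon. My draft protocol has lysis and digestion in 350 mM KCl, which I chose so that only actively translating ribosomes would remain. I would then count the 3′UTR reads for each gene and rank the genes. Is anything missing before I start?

Your buffer will probably enrich the signal you meant to filter. Footprints in 3′UTRs hold up in high salt but are unusually easy to digest away. Expect a higher share at 350 mM than at 100 mM, and a lower share as digestion gets heavier. Slower MNase in high salt is the likely, though unconfirmed, reason. Plan salt, enzyme and time together.

1. Decide whether you want these fragments. To keep them, begin with 350 mM KCl, 5 mM magnesium, 5 mM calcium and about 100 units of MNase for 40–60 minutes at room temperature. Up to roughly a quarter of mRNA reads may land in 3′UTRs. To suppress them, drop to 100 mM, digest more, or use RNase I. Avoid high-salt MNase if frame matters.

2. Run an enzyme series at both salts on portions of one lysate. This is the most important control, because identical units can give different digestion. Findings vary among labs, so it also tells you whether the effect holds for you, especially if you move to gradient-purified monosomes.

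3. Pair up equally digested samples using gradient traces, fragment sizes and the proportion of 18S rRNA reads. If paired samples agree, the salt was probably acting through the enzyme. Don't treat RNase I as ground truth, since it can harm small subunits in high salt and skews toward short transcripts.

4. Compute 3′UTR reads / all mRNA reads. Before ranking genes, keep those with at least 100 reads and plot their fractions against 3′UTR length / transcript length.

5. Inspect coverage. Fragments shorter than coding footprints that taper through later stop codons are unlikely to be readthrough.

6. Probe the source with a tagged-ribosome pulldown, a search for binding-protein motifs and foreign RNA added before digestion to catch binding in the lysate.

What remains could be post-termination ribosomes or RNA stuck to ribosome surfaces, so don't label it translation.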